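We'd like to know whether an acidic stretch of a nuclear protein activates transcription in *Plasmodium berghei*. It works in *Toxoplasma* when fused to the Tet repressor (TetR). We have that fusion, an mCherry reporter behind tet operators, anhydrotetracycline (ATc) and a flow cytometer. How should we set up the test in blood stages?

Your question concerns one piece of a protein, but your off switch acts on all of it. When a control removes a whole object, effects of simply having it there get assigned to its interesting feature. Fly researchers meet this when overexpressing a protein in clock cells shifts daily activity: unrelated proteins can do likewise, possibly through the burden of making them.

Here ATc would clear both TetR and your stretch from the operators. TetR alone can drive expression in *P. berghei*, so an inert stretch could pass as an activator, whatever it does in *Toxoplasma*.

Define activity as the excess over a TetR-only line. Integrate both constructs as single copies, matching locus, promoters and reporter, and confirm comparable protein levels. Measure schizonts with and without ATc, including wild type for autofluorescence. From the untreated means, calculate (fusion − wild type) / (TetR-only − wild type), or use fusion minus TetR-only if the denominator is near zero. Claim activation only if the fusion significantly exceeds TetR-only across independent experiments.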